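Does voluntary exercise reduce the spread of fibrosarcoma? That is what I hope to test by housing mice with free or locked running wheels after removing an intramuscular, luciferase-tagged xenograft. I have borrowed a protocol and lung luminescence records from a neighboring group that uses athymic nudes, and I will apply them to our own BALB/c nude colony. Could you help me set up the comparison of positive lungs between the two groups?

A simple tally of glowing lungs could label mice with metastases as disease-free and hide any benefit of running. Another nude strain may develop metastases just as often, yet keep them too small to detect. Larger groups cannot fix that. The concern comes from limited Ewing sarcoma evidence, and laboratories do not all see it, so test it with your fibrosarcoma.

Build the comparison on histology. Start with about ten locked-wheel mice, ideally alongside your neighbors' strain, and resect at a common volume of 0.8–1 cm³. Take slower primary growth as a warning.

After imaging, fix all lungs and score regularly spaced H&E sections for incidence, focus count and lesion size. Verify ambiguous cells with a human tumor marker, and cut deeper into negative blocks to see whether you need closer spacing. The share of histology-positive lungs that glowed tells you how sensitive imaging is in your colony.

Then choose group sizes from the histological incidence. A reduction from 60% to 30% needs about 42 evaluable mice per group for 80% power.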